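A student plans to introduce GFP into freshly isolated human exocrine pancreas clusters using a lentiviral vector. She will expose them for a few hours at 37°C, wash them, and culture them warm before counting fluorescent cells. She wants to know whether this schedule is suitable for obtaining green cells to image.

When does warm transduction leave fewer labelled cells in this tissue?

It does so when fresh clusters receive Amylase-Cre and floxed-stop GFP adenoviruses overnight and are then plated warm. For that procedure, exposure at 4°C labels more.

Which detail decides her case?

Her vector is a lentivirus. In these cells, a short lentiviral exposure produces GFP at 37°C and none at 4°C, so chilling would cost her the signal.

What should she do?

She should transduce at 37°C, wash, culture warm and count, just as she intended.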